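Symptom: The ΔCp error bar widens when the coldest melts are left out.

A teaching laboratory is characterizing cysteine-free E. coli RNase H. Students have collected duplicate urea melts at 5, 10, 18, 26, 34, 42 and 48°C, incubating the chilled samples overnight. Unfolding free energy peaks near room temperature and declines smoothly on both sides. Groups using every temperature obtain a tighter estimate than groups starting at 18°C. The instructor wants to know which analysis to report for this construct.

The standard treatment is to fit every temperature to the Gibbs-Helmholtz equation, and its weakness is that it assumes two-state behavior persists in the cold. Where apparent ΔG levels off instead of falling, the fit becomes too shallow and ΔCp comes out low. Wild-type E. coli RNase H does this below 15°C, even under reducing conditions.

That behavior depends on a cysteine, however, and this construct has none. Its free energies also keep declining on the cold side. The standard treatment is therefore correct. The error bar widens simply because trimming discards much of the information about curvature.

1. Obtain ΔG from each melt with the usual two-state fit, and convert the temperatures to kelvin.

2. Fit all fourteen values to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts is the temperature at which the protein is most stable, and ΔHs is its unfolding enthalpy at Ts. Reasonable starting guesses are 295 K for Ts, the largest measured ΔG for ΔHs, and 3 kcal/mol/K for ΔCp.

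3. Plot residuals against temperature as a routine check. They should scatter around zero by about as much as the replicates vary.

4. If a thermal melt is available, add its midpoint as a ΔG = 0 point only if unfolding is reversible, for example with at least 80% of the CD signal returning on cooling.

5. Bootstrap the replicates within each temperature, refitting each time, to obtain an interval.

6. Report the estimate from the full 5–48°C range. The trimmed fit can appear beside it as a sensitivity check.

Label the result as belonging to the cysteine-free protein, since the same fitting range would not carry over to the wild type.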